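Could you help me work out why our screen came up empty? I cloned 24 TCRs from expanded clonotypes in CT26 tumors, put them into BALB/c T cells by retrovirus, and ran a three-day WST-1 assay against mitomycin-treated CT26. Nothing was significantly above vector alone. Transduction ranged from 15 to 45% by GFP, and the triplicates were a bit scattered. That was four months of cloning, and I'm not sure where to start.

I'd suspect the assay before the TCRs. WST-1 measures the whole well's metabolism, including mitomycin-treated CT26 and the untransduced majority. Killing also lowers the signal, so a good receptor could cancel out its own proliferation. And T cells can kill a tumor without measurably dividing against it, possibly because it offers little costimulation. Your constructs are probably still usable.

Rescreen by flow, about a week after initial activation and following a night in low IL-2. Mix 100,000 T cells with 50,000 CT26 without mitomycin, then stain for CD137 and CD69 at 18 to 24 hours. Compare GFP-positive and GFP-negative CD8 cells within each well, which makes variable transduction much less important. Save supernatants for IFN-gamma.

Pilot a few constructs alongside vector alone, no tumor, anti-CD3 and, ideally, a known AH1-specific TCR. Pretreat CT26 with 10 to 20 ng/mL IFN-gamma for a day and wash, since weak presentation is the next suspect. If the control TCR responds only after AH1 peptide pulsing, try another CT26 stock.

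GFP doesn't prove surface TCR expression, so check a few with V-beta antibodies and review the chain pairing, especially in clonotypes with two alphas. AH1/H-2Ld tetramer staining may give you quick hits, as that specificity is common in CT26.

Confirm hits by 24-hour killing of dye-labeled CT26 at two T cells per target, with vector-only T cells and an unrelated BALB/c line as controls. With only 24 receptors, I'd test the negatives for killing too before dropping them.

If controls work and candidates stay negative, try fresh tumor digest, and use antigen-loaded dendritic cells for any CD4-derived receptors. Some expanded clones will be bystanders, but this screen can't tell you which.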